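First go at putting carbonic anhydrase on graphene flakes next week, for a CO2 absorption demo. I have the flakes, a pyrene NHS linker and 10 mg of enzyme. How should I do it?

Coat the flakes with linker first, wash away the excess, then add the enzyme. The pyrene stacks onto graphene while the NHS ester couples to lysines. I'd use 2 mg of enzyme initially, leaving plenty for repeats.

1. Bath sonicate 10 mg of flakes in 5 mL of dry DMF for 30 minutes. Add fresh linker to about 2 mM and mix for one to two hours in the dark.

2. Spin down and wash three times with DMF, since free linker would consume enzyme. Rinse twice quickly with cold buffer and continue immediately, because the ester hydrolyses in water.

3. Add 2 mg of enzyme in 4 mL of 50 mM phosphate, pH 7.5 to 8, and tumble overnight at 4 °C. Avoid Tris and other amines here, and don't sonicate once the enzyme is in.

4. Spin down, saving the supernatant, and wash three times. Estimate binding by Bradford on the supernatant and washes, since pyrene interferes at 280 nm.

5. Quench with 50 mM Tris, pH 8, for 30 minutes, rinse and store wet in the fridge. Avoid EDTA, as the enzyme needs its zinc.

To check activity, add 4 mL of ice-cold CO2-saturated water to 6 mL of cold 20 mM Tris, pH 8.3, containing a little of your suspension, and time the fall to pH 6.3. Compare with enzyme-free flakes, free enzyme and the last wash. Active flakes should clearly beat the blank, which typically takes a minute or two, while the wash should match it.

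For the demo, bubble CO2 at equal rates through two cold buffer samples, with and without enzyme on the flakes. Bromothymol blue gives a visible change, but use a pH meter if the flakes hide it.

If the enzyme binds but is barely active, it may be unfolding on exposed graphene, in which case cutting the linker could make things worse. Check whether flakes quenched before adding enzyme still bind it, and if so try more linker or a hydrophilic coating such as polyethyleneimine. If the flakes clump badly or activity stays poor, try simple adsorption onto graphene oxide, which disperses much better in water but may leach more on reuse.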